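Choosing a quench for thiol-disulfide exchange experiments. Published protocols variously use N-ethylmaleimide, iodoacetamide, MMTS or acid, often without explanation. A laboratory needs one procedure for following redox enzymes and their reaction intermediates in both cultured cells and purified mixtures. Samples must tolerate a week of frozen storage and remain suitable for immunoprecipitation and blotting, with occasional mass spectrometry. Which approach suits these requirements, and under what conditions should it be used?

Use acid followed by NEM under denaturing conditions. Acid stops exchange almost instantly, even at buried cysteines, and NEM then blocks thiols permanently.

1. Add cold TCA to 10 to 20%, leave on ice for 30 minutes, pellet and wash with cold acetone.
2. Dissolve in 1% SDS, 100 mM phosphate, pH 6.8, 1 mM EDTA and 40 mM fresh NEM. Check the pH, since residual acid slows alkylation.
3. Incubate for 30 to 60 minutes at room temperature, then store at −80 °C.
4. Dilute tenfold into Triton buffer for immunoprecipitation, using an antibody that recognizes denatured protein.

For mass spectrometry, remove excess NEM and allow for hydrolyzed adducts. If your antibody needs native protein, use 20 mM NEM on cells and during lysis, but treat mixed disulfide yields as lower bounds. A buried resolving cysteine may escape even prolonged NEM treatment and break most of the linkages upon unfolding. With either quench, check unexpectedly low yields against co-purification ratios and a resolving cysteine mutant. Iodoacetamide quenches too slowly, and MMTS can induce disulfides.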